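One measured position can hold several things, and the expected one tends to get all the credit. Two examples from today's reading make the point.

In magnetic resonance spectra of mouse lumbar spinal cord, the peak conventionally called myo-inositol is probably mostly glycine, which resonates almost on top of it. Importing the brain assignment can turn a glycine rise into a supposed glial reaction.

On brain western blots, secreted and full-length amyloid precursor protein migrate almost together. An antibody against a domain they share reports both, inflating the secreted amount unless the full-length form is separately excluded.

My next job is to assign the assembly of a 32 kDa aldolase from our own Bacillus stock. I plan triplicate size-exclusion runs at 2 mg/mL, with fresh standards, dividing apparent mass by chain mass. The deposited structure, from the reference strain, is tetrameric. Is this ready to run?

My elution volume is another shared position, and the deposited tetramer is my imported assignment. A hexamer could land there in all three runs, and I'd undercount its subunits with excellent precision. Unlike the blot, my sample may also re-equilibrate as it is diluted, so one extra measurement won't do.

The plan needs additions. A single strain-specific cysteine can alter assembly, so I'll compare our sequence with the deposited one and run reducing and non-reducing gels. I'll measure native masses at 0.5, 5 and 40 µM by mass spectrometry in volatile buffer, with and without DTT if disulfides appear, and cross-check the dilute end by mass photometry.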